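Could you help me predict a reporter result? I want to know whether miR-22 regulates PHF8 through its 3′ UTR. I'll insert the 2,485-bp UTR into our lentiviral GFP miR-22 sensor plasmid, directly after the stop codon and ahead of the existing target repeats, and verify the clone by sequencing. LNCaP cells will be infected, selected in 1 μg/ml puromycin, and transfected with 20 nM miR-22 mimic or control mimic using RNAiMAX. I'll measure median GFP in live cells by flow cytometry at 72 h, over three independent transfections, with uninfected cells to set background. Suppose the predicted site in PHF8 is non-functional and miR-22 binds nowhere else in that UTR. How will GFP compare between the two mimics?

I'll start with what a UTR reporter normally relies on, which is a backbone that is indifferent to the miRNA, so that any repression can be assigned to the insert. This backbone is a miR-22 sensor. Reading along the new transcript, I find GFP, the stop codon, the PHF8 UTR and then the original miR-22 target repeats. Those repeats still bind miR-22, whatever PHF8 does, and sequencing will simply confirm that they are there.

Could the insert disable them? Moving them about 2.5 kb downstream might alter their efficiency, but sites near the end of a long UTR generally work well. If the insert includes a functional polyadenylation signal, some transcripts could end before the repeats. Escape would need nearly all to do so, and such an efficient internal signal would also tend to impair lentiviral production. I wouldn't count on that rescue.

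I also wonder whether the mimic could lower GFP through its coding sequence or general protein production. With a matched control at 20 nM and gating on live cells, I'd expect those effects to be small beside repression through purpose-built sites.

So I predict clearly lower GFP with the miR-22 mimic, even though the PHF8 site is non-functional, and this would look like a positive result. Remove the repeats, then compare the wild-type UTR with a seed-site mutant and a reporter lacking the insert, keeping the original sensor as a positive control. Only repression that is lost on mutating the site would support direct targeting there.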